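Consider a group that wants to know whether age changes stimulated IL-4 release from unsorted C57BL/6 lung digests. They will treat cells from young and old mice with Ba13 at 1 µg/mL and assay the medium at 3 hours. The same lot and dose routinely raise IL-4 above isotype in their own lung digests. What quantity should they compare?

Subtract each mouse's isotype reading from its Ba13 reading. Isotype wells contain background, B. Assuming that induced release, R, simply adds to it, stimulated wells contain B + R, so the difference estimates R.

This misleads when the antibody fails to trigger responsive cells, as Ba13 can in lung digests where MAR-1 works. That outcome varies between labs and needs a local check against isotype. Here, the group's routine response with this lot and dose already supplies that check. They should keep Ba13 alone and compare R between ages.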